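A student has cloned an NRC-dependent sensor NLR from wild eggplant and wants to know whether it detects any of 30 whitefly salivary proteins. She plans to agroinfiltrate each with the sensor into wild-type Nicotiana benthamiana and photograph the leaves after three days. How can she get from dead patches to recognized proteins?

Most people would count dead patches, then weaken the promoter if everything died. But death reports helper activation, which a foreign sensor can cause without any effector, even at moderate expression. If the sensor alone kills wild type but spares nrc2/3/4 plants, the resident helpers are implicated. Adding another helper leaves them there, so they must be replaced. In the knockout, find an eggplant NRC that stays quiet with and without the sensor yet supports a known sensor-effector pair. Then co-deliver that helper, the sensor and each salivary protein. Death absent from the protein-free control now suggests recognition.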